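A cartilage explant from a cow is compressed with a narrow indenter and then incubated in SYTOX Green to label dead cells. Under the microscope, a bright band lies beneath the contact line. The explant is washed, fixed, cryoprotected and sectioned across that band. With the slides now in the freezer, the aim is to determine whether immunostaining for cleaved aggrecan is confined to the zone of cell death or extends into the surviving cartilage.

The procedure follows from how the contrast arises.

1. In living tissue, intact membranes exclude SYTOX Green, so only damaged cells acquire bright nuclei.
2. After fixation and cutting, every cell is permeable. The dye is not covalently anchored, and some may remain despite washing.
3. A frozen or dry section offers little opportunity for diffusion. Adding liquid can let dye reach all nuclei, so ordinary immunostaining would overstate death.
4. The death map must therefore be captured before the section is wetted.

Warm the slides in a sealed container with desiccant, air-dry them in darkness, and photograph the dye and tissue outline without liquid or coverslip. Confirm that the band is visible, then immunostain. Register the two images by edges and holes, never by the aggrecan signal. Transfer the band's position and calculate stained area divided by tissue area in equal strips within it and at increasing distances.

This mechanism is likely but untested, and the spreading is known qualitatively from tumor slices. Check cartilage by imaging a spare section before and after adding buffer.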